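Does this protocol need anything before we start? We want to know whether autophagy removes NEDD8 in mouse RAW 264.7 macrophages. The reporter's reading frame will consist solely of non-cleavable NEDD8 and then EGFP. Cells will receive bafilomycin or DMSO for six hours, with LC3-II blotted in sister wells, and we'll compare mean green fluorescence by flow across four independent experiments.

Reviewers commonly ask whether the bafilomycin worked, and your LC3-II blot already addresses that.

Nothing, however, tests whether the signalling domain works with another protein built onto its first residue. When a partner suppresses a tag's output, extra protein brings hardly any extra signal, and real effects read as negatives.

NEDD8 does this to directly attached EGFP in mammalian cells, cutting fluorescence per unit of protein roughly fivefold. Defective folding or chromophore maturation is probably responsible. You could get four closely agreeing flat results while the reporter accumulated every time, and wrongly exclude autophagy.

Insert an eight-residue spacer before you begin. It restores fluorescence without making the reporter long-lived, though support comes from a single mouse line. In your macrophages, drive accumulation with the ubiquitin E1 inhibitor MLN7243, at 10 µM for two to three hours. From matched samples, divide the fluorescence increment by the GFP band increment, keeping the blot linear. Redesign if this is severalfold below a known fluorescent, destabilized GFP on that blot. Finally, probe your sister wells for GFP too, because the spaced reporter's fluorescence response to autophagy inhibitors remains unproven.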